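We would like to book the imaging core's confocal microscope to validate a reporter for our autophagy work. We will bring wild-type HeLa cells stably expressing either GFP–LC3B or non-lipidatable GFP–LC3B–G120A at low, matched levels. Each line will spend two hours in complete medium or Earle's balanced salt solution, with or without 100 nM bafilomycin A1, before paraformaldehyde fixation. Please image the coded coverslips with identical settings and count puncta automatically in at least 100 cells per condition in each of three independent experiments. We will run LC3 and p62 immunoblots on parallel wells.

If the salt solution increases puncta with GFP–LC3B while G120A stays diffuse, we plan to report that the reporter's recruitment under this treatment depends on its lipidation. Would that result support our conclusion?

GFP–LC3B can form bright spots either by being attached to membrane lipid or by joining protein aggregates, including those containing p62. The images alone would not tell me which had happened. G120A lacks the glycine needed for conjugation but keeps the surface that binds p62, so I would expect aggregation that is independent of lipidation to show up in that line too. With low, matched expression, a diffuse mutant argues strongly against that explanation. The mutation also impairs the initial cleavage by ATG4, but that cleavage is the preparation for lipidation, so it does not undermine the reading.

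Once on an autophagosome, the reporter can be released from the outer membrane or delivered to a lysosome, where its fluorescence is lost and it is degraded. Puncta could therefore increase through faster formation or slower clearance. That distinction would matter for a claim about flux, and the bafilomycin conditions and immunoblots will help with it, but either route is compatible with recruitment requiring lipidation. Fixation may restore some fluorescence from GFP that was quenched in acidic compartments, and free GFP can linger there after cleavage. If bulk uptake of cytosolic reporter were enough to create such spots, though, I would expect them with G120A as well.

I also wondered whether starvation could shrink the cells or whether fixation could create spots that the software would count. Both lines receive the same treatment, so neither readily explains an increase confined to the normal reporter. Coded coverslips, identical settings and automatic counting leave little room for observer bias, and three independent experiments will show whether the difference repeats. Both lines also retain their own LC3, so the mutant cells should still make autophagosomes to which the reporter could have been recruited.

Yes, I am confident that this result would support your conclusion as worded, which concerns this reporter under this treatment. I would go ahead with the booking and the design as it stands.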